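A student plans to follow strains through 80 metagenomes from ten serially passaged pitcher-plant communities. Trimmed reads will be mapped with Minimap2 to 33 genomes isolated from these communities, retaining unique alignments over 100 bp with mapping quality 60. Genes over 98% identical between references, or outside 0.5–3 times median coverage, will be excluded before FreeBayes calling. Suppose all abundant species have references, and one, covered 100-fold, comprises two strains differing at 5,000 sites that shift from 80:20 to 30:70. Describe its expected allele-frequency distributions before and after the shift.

Let's draw one of the 5,000 sites. Each read comes from strain A or strain B, so the allele fraction estimates the strain fraction. At 100-fold coverage, binomial sampling gives a standard deviation of about 4 percentage points at 80:20 and 4.6 at 30:70.

Now we ask whether the mapping filters favour one strain. In a genome of roughly 4 Mb, these strains differ about once per 800 bases, so a short read usually carries no more than one difference. That barely affects alignment, and mapping quality mainly reflects competing placements. With all abundant species represented and near-identical genes removed, misassigned reads should be scarce. We will lose some sites, but hardly move the peaks.

The coverage filter could remove genes carried only by the minority strain, since they sit at 0.2 or 0.3 times the median. Shared genes stay near the median throughout, and those contain the SNPs we want.

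Then there is FreeBayes, which assumes diploidy by default. We should use pooled-continuous calling with a low alternate-fraction threshold and take frequencies from read counts. Diploid genotype calls would discard the proportions, but the counts preserve them.

So we expect clear peaks that track the strains. If the reference is essentially strain A, initially at 80%, the alternate-allele histogram has one peak near 0.20 that moves to 0.70, with most sites within about 0.12–0.28 before and 0.61–0.79 after. If the reference is strain B, the peak moves from 0.80 to 0.30. If it is a third relative, we see both peaks, at 0.20 and 0.80 before and at 0.70 and 0.30 after, plus shared differences fixed near 1. Folded to minor-allele frequency, there is one peak moving from 0.20 to 0.30, which hides the reversal, so we should follow the same allele through time.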